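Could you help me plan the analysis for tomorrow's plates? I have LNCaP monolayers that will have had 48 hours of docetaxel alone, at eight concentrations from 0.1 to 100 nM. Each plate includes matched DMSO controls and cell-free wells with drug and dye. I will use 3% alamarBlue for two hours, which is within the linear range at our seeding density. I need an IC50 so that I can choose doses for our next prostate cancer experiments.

The detail that matters is that your only drug is docetaxel, a taxane. AlamarBlue can mislead when androgen-deprived prostate cancer monolayers receive abiraterone acetate or enzalutamide. Those anti-androgens appear to make each cell reduce more dye, lifting the signal above vehicle without adding cells. Your wells contain neither. With docetaxel, fluorescence and DNA fall together, so you can use the ordinary analysis.

Read the plates as planned, keeping the dye incubation the same throughout, and take a quick look under the microscope for uneven seeding. Subtract the matching cell-free blank from each well. Then calculate percent of control as 100 × corrected treated signal / mean corrected DMSO signal.

Plot those values against log concentration and fit a four-parameter logistic curve. Expect it to descend, and read the decline as fewer viable cells. Check that your doses define both plateaus, and state whether your IC50 means the curve's midpoint or 50% of control. Repeat on independent passages, report the estimate with its confidence interval, and choose your next doses from that curve.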